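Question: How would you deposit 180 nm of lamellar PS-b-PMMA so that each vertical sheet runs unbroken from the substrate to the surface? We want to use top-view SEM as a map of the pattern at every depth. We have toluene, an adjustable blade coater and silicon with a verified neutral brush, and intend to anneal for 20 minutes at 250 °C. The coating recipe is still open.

Best answer: The first concern is normally that one block will wet the substrate and lay the sheets flat, which your neutral brush addresses.

The harder requirement is continuity through a thickness that you might be tempted to build up gradually. Patterns that start independently in adjoining slabs have no guarantee of matching. If they develop before the slabs have mixed, they also impede the motion needed to repair a mismatch.

With a blade coater, those slabs are successive passes, as fresh toluene solution can leave the dry coat beneath mostly undisturbed. Each coat apparently begins to microphase-separate before the boundary has healed. Lamellae finish vertical with either one coat or two, but a vertical sheet can still run in any direction within the plane, and stacked layers can crisscross. You could see an excellent fingerprint from above and wrongly assume that the bottom half shares it.

Aim for 180 nm in one pass, and don't count on heating to turn two 90 nm coats into the same thing. Start with 1–3 wt% polymer, 15–35 mm/s and a gap near 50 µm, then adjust against measured thickness. If you can only get there with two passes, ask both how a 90 nm layer orders and whether the second lines up with it, using your thickest single coat for comparison. In either case, infiltrate the PMMA of an annealed piece with metal oxide, remove the polymer and cleave it. Rely on top views only once that section shows walls continuing all the way down.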